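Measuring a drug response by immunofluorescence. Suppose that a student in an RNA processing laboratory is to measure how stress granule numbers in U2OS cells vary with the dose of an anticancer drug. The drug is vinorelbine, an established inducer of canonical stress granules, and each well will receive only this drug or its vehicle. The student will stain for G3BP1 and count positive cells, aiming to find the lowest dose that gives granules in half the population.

The appropriate design is a dose series compared with vehicle. Treat all wells for the same time, fix and stain them together, and image them with identical settings. Define a positive cell in advance, apply that rule to randomly chosen fields, and plot the percentage positive against dose across independent repeats.

More elaborate designs are needed when the question is whether disturbing splicing, transcription or mRNA export alters granule assembly. Such treatments can suppress granules, an effect that is invisible until a stress such as arsenite is applied. A treatment may also produce G3BP1 puncta that are not canonical granules, as madrasin does, and these need further identification.

Here, however, the treatment is itself a characterized inducer, and the cells receive nothing else. Induction appears directly as a rise above the vehicle baseline, so a second stressor is unnecessary. The granules have already been identified as canonical, so G3BP1 is sufficient for counting them. The student should run the series as planned and read the required dose from the curve.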